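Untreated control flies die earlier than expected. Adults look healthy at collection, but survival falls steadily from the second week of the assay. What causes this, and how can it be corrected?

A steady decline from week two most often reflects food or housing, usually medium that dries out or turns sticky with bacteria. Check these in order:

- If food is cracked or slimy, or deaths peak before transfers, provide fresh food every two days and maintain 60% humidity.
- Heat shortens lifespan, so log the shelf temperature and confirm 25°C.
- Crowding and mating both cost survival. Separate the sexes after two days, using under five minutes of CO2, and keep 20 per vial.
- If only one stock suffers, suspect infection or genetic background. Bleach its embryos and rear two uncrowded generations, or replace it.

The quickest test is to compare your current routine with two-day transfers, using 100 flies each and a trusted wild-type stock alongside. Expect about 90% survival at day 30.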